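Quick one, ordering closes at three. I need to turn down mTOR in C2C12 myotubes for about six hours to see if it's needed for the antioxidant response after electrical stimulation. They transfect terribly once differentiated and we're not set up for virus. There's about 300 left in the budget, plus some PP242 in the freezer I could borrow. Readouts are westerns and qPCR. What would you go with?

Order a small vial of Torin 1 before three. It inhibits both mTORC1 and mTORC2 within an hour and needs no transfection, so it suits a six hour experiment in myotubes. Use 250 nM, added 30 to 60 minutes before stimulation and left in throughout, with matched DMSO at 0.1% or less.

Borrow the PP242 only as a second compound, starting at 1 µM. It hits other kinases, including PKC and JAK family members, and in HEK293T cells it can block drug-induced NRF2 accumulation, probably independently of mTOR. That is unsettled and may not hold in myotubes, so check the two side by side. If both blunt the response, mTOR is plausible. If only PP242 does despite equal mTOR inhibition, suspect an off-target effect.

If there's money left, add rapamycin and use it at 20 to 100 nM. An effect with rapamycin points to mTORC1, although a negative result won't exclude it because much of 4E-BP1 phosphorylation is resistant. If you lack antibodies to show that inhibition worked, buy those ahead of rapamycin, starting with phospho-4E-BP1 Thr37/46, then phospho-AKT Ser473 for mTORC2.

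Run vehicle and each inhibitor, with and without stimulation, in three independent differentiations. Since the PP242 is borrowed, first try 0.3, 1 and 2.5 µM on spare wells and take the lowest dose that removes the phospho signals as well as Torin 1 does. Check that treated myotubes still contract, as weaker contraction alone could blunt the response.

Make qPCR for Hmox1, Nqo1 and Gclm your main readout. mTOR inhibition reduces translation generally, so less antioxidant protein doesn't by itself show a specific requirement. Normalise westerns to total protein, and check that your reference genes hold steady with the drugs.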